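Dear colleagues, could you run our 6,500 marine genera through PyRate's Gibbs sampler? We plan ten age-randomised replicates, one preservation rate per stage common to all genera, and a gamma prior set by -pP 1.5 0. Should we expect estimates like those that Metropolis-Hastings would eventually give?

Thanks for the details. A large sampling job raises the question of whether a steady chain has explored everything, since its diagnostics cover only where it has been. Peptide simulations, for instance, can settle convincingly on a wrong shape behind a barrier they never cross.

PyRate's known counterpart, in which stable replicates disagree widely on preservation, probably from poor mixing, involves Gibbs sampling together with Gamma variation among lineages (-mG). Your genera share their rates, so that ingredient is missing. The gamma prior in -pP is a separate thing.

You can therefore expect almost identical preservation rates and origination and extinction times. We'll run it as specified, starting with 10 million iterations and 10% burn-in, with our routine convergence checks.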